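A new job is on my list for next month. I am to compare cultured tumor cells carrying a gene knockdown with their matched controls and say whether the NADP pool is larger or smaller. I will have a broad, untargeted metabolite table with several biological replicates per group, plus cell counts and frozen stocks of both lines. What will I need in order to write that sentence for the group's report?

I could simply read off the fold change, but an untargeted table can point the wrong way for NADP even with good replication and controls. There is only one known case, in cultured cancer cells, and its cause is unsettled, so I cannot tell whether my table will be affected. Falling nicotinamide riboside beside rising NADP would warn me, but I need a second measurement regardless.

That means thawing the stocks and growing both groups, because old extracts carry whatever happened when they were made. Five replicates apiece will do. I will skip trypsin, quench quickly on dry ice in cold acidified solvent with an internal standard, and promptly bring the pH to 8 because NADPH decays in acid. Targeted LC-MS with calibration curves will give me NADP+ and NADPH separately. I will sum them and put both assays on a per-cell basis.

Agreement lets me write the sentence. Otherwise I will check recovery with spikes of each form in both groups. If unequal recovery could explain the targeted result, I will claim no direction. If it could not, I will report that result and the conflict.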